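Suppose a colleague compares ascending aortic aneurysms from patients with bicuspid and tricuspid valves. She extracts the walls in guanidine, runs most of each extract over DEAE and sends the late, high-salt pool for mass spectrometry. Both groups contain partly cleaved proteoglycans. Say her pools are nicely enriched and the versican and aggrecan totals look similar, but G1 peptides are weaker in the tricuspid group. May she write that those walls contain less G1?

She should first measure G1 in the extract that she did not load. That means dialysing it into 20 mM HEPES, 150 mM NaCl, pH 7.5, deglycosylating it, and digesting overnight at 37 °C with one part trypsin to ten parts protein. She can then compare the groups in 50-residue bins, showing each domain next to the protein total.

Her present result describes only what reached the pool. In aneurysmal human aorta, that pool yields weaker G1 signal than the starting extract, however good the enrichment looks. Versican's cleaved G1 fragment, versikine, is separated from it during the gradient, and the same probably happens to cleaved aggrecan G1. A wall with more cleavage can therefore seem to contain less G1. Her similar totals offer no reassurance, because G3 signal tends to rise with enrichment and can mask the loss.

If the group difference also appears in the unfractionated material, she can report less extractable G1. Until she has that measurement, she should leave the claim out.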